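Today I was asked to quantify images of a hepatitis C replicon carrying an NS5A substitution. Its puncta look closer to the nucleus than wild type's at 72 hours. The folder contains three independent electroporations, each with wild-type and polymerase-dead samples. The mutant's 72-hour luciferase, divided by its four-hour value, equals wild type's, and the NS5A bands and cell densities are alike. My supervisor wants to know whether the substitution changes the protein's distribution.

Could the shift be a side effect of something else? That worry arises when a mutant replicates poorly, because having less RNA and protein might itself change the picture. I would then need unrelated, equally impaired replicons beside it. Here, replication and NS5A levels equal wild type's at the imaging time, so wild type is already the right comparison.

I will go ahead with the ordinary analysis. I will set the background from the polymerase-dead samples, select positive cells at random, and apply the same detection settings throughout. For each punctum, I will calculate the shortest distance to the nuclear outline, then take a median for the cell. Puncta counts will go in a separate column. I will compare mutant with wild type across the three electroporations, treating those as the independent repeats.

Localization findings for NS5A vary among labs, so I will check that the shift appears in each repeat. If it does, I can report that the substitution alters NS5A distribution in this replicon without a detectable change in replication.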